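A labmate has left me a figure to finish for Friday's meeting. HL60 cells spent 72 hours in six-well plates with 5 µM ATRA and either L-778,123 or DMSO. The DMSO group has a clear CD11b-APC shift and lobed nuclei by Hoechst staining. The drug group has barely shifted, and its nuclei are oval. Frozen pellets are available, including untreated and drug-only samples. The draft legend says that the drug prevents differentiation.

HL60 cells held in L-778,123 can turn on granulocytic genes while showing neither much surface CD11b nor nuclear lobes. Both panels of this figure could thus look exactly as they do without any block, and the legend has to wait.

The pellets matter most. I will measure ITGAM, ITGB2 and JAML by RT-qPCR in all four groups. After checking that my reference holds steady, I will subtract its Ct from each target Ct, subtract the corresponding untreated value, and plot 2^(−ΔΔCt). If the combination follows ATRA alone and clearly exceeds both other controls, I will write that the program proceeds. The present legend survives only if viable cells fail to induce these genes.

I also need fresh wells to confirm function. Both ATRA groups will get 24 hours of treatment, a thorough wash and plain medium until Day 3. I expect surface CD11b and respiratory burst to develop while the drug-exposed nuclei remain unlobed. Recovery by itself could mean a reversible block, so I will present it beside the RNA from continuous exposure.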